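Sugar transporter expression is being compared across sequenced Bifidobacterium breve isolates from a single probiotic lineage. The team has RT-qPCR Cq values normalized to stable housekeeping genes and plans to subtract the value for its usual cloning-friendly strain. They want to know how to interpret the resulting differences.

First compare intact restriction-modification genes between calibrator and isolates, because easy transformation can mean missing methylation. Suppose methylation multiplies expression by F. Since ideal PCR doubles product each cycle, every carrier shows ΔΔCq = −log2(F) against a noncarrier. One unusual calibrator therefore shifts nearly everyone, however clonal the lineage.

This applies to streptococcal nanR, which is low in BM110 because that strain lacks SagCOH1II, the transformation barrier in about 90% of CC17.

For your transporter, estimate F as 2 raised to the mean noncarrier ΔCq minus the mean carrier ΔCq. There may be no effect.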